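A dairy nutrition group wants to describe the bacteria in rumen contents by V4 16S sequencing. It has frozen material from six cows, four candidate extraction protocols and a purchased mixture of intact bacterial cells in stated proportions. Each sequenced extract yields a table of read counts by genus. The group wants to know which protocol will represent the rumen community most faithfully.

Compare the protocols on two whole-cell mocks from different suppliers, and do not rank them on one that they all severely distort alike. The reason follows from how reads arise.

An organism with cell fraction f and 16S copy number c has the expected share e = fc / Σfc. Its actual signal is also multiplied by the protocol's recovery k, an effect of that particular cell preparation m, and amplification and classification effects a. Its observed share is therefore ekma / Σekma.

One mock reveals only the combined effect, whereas we want k. A protocol can win simply because its error cancels m, and m can be large. ATCC's 20-strain whole-cell mix can give about five times its nominal 6% Bacillus with otherwise sound methods. Separating the factors requires these steps.

1. To expose m, extract both mocks at least in duplicate with every protocol, ideally choosing one that resembles rumen contents. Include blanks and unpooled, split samples from at least three cows.
2. To estimate a, sequence a matching DNA standard. It bypasses extraction, so it cannot separate k from m.
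3. Calculate observed-to-expected ratios by genus, and Bray-Curtis dissimilarity as half the sum of absolute differences in shares. Aim for ratios within roughly 1.5-fold for DNA and threefold for cells.
4. Check whether missing genera reflect a. Standard V4 primers amplify Cutibacterium poorly, and Salmonella may be assigned only to family.
5. Suspect k when one protocol alone fails both mocks. Suspect m when all distort one mock alike but recover the other, and report that mock without scoring it or tuning lysis to it. If everything fails, inspect the shared steps.
6. Rank on the interpretable mock, blank contamination and practicality. Confirm that protocols differ much less within a cow than cows differ from each other.

These tolerances rest on limited evidence, so check anomalies by qPCR and with another lot where possible. Protocols that agree may still share a bias.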